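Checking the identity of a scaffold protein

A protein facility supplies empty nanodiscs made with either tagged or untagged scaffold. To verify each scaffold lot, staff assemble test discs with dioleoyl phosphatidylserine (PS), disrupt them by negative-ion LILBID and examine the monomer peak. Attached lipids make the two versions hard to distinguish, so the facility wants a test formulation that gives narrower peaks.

The best first choice is dimyristoyl phosphatidylglycerol (PG), which leaves roughly half as much lipid attached. Smaller scaffolds, where permissible, retain less still. Neutral phosphatidylcholine (PC) seems the natural remedy, but headgroup charge and hydrogen bonding do not raise retention. Dioleoyl PC, PG and PS behave alike, and PC remains high with saturated chains too.

Because the supporting evidence is limited, verify the improvement. Confirm uniform discs by size exclusion, then compare the old and new monomer widths at half maximum, on a mass scale and at one laser energy.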